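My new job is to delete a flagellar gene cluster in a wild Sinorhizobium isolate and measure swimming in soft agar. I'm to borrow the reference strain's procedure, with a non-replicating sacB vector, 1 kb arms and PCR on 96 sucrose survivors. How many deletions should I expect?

Any estimate assumes that a transient donor gets into the genome of this untried host. The proportions at a second step mean nothing if the first never happens. Equal arms suggest up to about 48 deletions, but only among descendants of real integrants. Otherwise I'd get zero, and might blame the sucrose.

Agrobacterium strains can differ in just this way, with some giving no crossovers, which further screening cannot repair. Since the reason is unknown, it's only a suspicion for Sinorhizobium, and I'll check by junction PCR.

If I find no integrants, I'll try a donor that replicates in this isolate. It will carry sacB and a red marker on the backbone, and an FRT-flanked resistance gene and GFP between the arms. After growth in broth without antibiotics, I'll select on 10% sucrose plus the cassette's antibiotic, verify green-only colonies by PCR, and remove the cassette with Flp.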